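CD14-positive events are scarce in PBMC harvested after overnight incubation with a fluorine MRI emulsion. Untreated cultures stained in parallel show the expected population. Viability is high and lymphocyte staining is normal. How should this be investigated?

Overnight perfluorocarbon labeling can cut the measured CD14-positive fraction roughly tenfold despite good viability. The cause is uncertain, but monocytes that took up the emulsion may adhere more firmly and be left behind, so start by looking at the culture vessel after harvest. Incubate with cold PBS containing 2 to 5 mM EDTA for 10 to 15 minutes, scrape gently, and stain that fraction separately. If the missing cells are there, pool the fractions in future. You can try ultra-low attachment plates or polypropylene tubes, but verify recovery, since the drop can occur even with low-attachment plastic and scraping.

The next possibility can be checked in your existing files. Loaded monocytes gain side scatter and may leave the usual gate or go off scale. Plot CD14 against side scatter for all events, before scatter and singlet gating, and look along the axis edge. If they appear, widen the gates and lower the side scatter voltage. Perfluorocarbon also makes cells denser, so omit any density gradient after labeling, as they can sink through it.

Third, the cells may be present with less surface CD14, which can follow activation or possibly internalization during uptake. Add CD33 or CD64 with HLA-DR, using Fc block. Normal monocyte numbers with dim CD14 indicate reduced expression or staining. In that case, gate on the alternative markers, try a fresh emulsion lot and test for endotoxin. If the emulsion is fluorescent, check compensation with labeled, unstained cells.

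Finally, monocytes may have died selectively. High overall viability does not exclude this, because lymphocytes dominate the figure and disintegrated cells go uncounted. Low absolute recovery across both fractions, with increased annexin V staining at an early time point, would support it and call for a lower dose or shorter exposure.

One repeat can separate these causes. Using one donor, compare untreated cells with the full and a quarter dose at about 4 hours and overnight, collecting both fractions and adding counting beads. Until you know your own ratio, stain and acquire enough cells to allow for only 5% of the untreated monocyte frequency. If recovery stays poor, try labeling purified monocytes for 4 to 6 hours. Until this is resolved, treat fluorine per cell from these harvests cautiously, since monocytes usually carry far more label per cell than lymphocytes.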